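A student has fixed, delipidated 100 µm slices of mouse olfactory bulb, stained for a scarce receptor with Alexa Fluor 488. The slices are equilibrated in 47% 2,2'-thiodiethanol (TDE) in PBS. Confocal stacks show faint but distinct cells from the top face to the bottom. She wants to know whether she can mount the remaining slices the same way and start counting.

Start from how the image forms. At fixed settings, the background-subtracted signal at depth z is roughly

S(z) = N × b × R × T(z).

Here N is the amount of dye, b is its brightness in buffer, R is the fraction of that brightness retained in the medium, and T is the fraction surviving scattering and aberration. Refractive index matching raises T, so it helps unless R falls by a larger factor.

That becomes a concern when a xanthene dye such as Alexa Fluor 488 sits in iohexol or a related iodinated contrast agent. R drops as iohexol rises, and RIMS contains roughly 80-88% w/v. One would then use less iohexol and restore the index with other solutes, as OPTIClear does.

Her medium, however, is TDE in PBS. It contains no contrast agent, so that loss cannot occur. Cells are distinct at the bottom face, which shows that T is also adequate.

She should mount the remaining slices in the same 47% TDE, hold immersion time and microscope settings constant, and count as planned.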